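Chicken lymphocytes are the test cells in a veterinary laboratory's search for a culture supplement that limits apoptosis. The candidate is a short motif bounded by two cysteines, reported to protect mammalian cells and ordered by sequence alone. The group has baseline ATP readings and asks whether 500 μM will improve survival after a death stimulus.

Most people would compare challenged cells with and without peptide. That difference, however, combines protection with the peptide's own damage. Both depend on the molecule supplied: terminal-cysteine peptides can protect when acetylated and amidated, yet injure with the free ends suppliers provide by default. Therefore, expect harm from this batch, check its certificate against the published methods, and order it capped. Evidence is slight, so isolate damage by omitting the stimulus and titrating both forms from 10 to 600 μM. Test rescue only where 100 × (treated − blank)/(untreated − blank) reaches roughly 90.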